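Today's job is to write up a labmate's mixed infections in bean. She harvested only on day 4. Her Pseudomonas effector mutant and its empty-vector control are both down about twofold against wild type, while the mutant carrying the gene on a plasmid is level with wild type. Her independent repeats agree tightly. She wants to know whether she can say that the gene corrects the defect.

This pattern appears when a plasmid supplies the missing function in time for the harvest. Sometimes that takes until late in the plateau, so absent or partial rescue on day 4 would have me asking for day 14. Her strain has already caught up, so I need no extra harvest. I will divide the leaf ratios by the inoculum ratios, take logs, and confirm that the complemented strain exceeds the mutant, with a narrow confidence interval spanning zero. Then I will write that her data are consistent with full rescue on day 4.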